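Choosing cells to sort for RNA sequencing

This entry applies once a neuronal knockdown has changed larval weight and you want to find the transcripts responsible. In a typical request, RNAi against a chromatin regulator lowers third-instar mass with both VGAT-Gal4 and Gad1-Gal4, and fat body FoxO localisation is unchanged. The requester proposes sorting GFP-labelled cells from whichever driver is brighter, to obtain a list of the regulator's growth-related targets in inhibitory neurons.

Locate the growth effect before booking the sorter. In larvae, the common versions of these drivers label different populations that are only partly GABA-positive. VGAT-Gal4 includes the insulin-producing cells (IPCs), whereas Gad1-Gal4 does not. If those fourteen cells cause the VGAT phenotype, their transcripts will be swamped in one sort and absent from the other.

1. Stain reporter crosses for Ilp2 and GABA, including the stage when weights first separate. This shows what each sort would collect.
2. Run Ilp2-Gal4 knockdown beside the broad drivers, weighing the sexes separately because effects can be sex-specific. Do this despite normal FoxO, since IPCs appear able to affect size without insulin-like peptides. A similar phenotype implicates IPCs, though this driver also weakly labels some nerve cord neurons.
3. Combine VGAT-Gal4, UAS-RNAi, Ilp2-LexA and LexAop-Gal80, and compare knockdown with matched controls, with and without this subtraction. This is the deciding step, because it protects IPCs specifically. Pan-neuronal Gal80 and tsh-Gal80 cannot separate them from other brain neurons.
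4. Confirm that IPCs lose the reporter or regain the target protein. Protection may be incomplete in roughly a fifth of larvae, which can imitate a second site. The subtraction is established with Ilp2-Gal4, so its use here needs checking.
5. If Ilp2-Gal4 and Gad1-Gal4 each have partial effects, combine them. A stronger effect approaching pan-neuronal knockdown supports additive contributions, making both populations worth sequencing.
6. Choose cells according to the result. Sort IPCs if subtraction fully rescues, sort IPCs and the remaining cells separately if it partly rescues, and look outside IPCs if it does not rescue. The Gad1-Gal4 effect needs its own sample in every case.
7. Name samples after their drivers. Reserve "GABAergic" until an intersectional experiment, validated by GABA staining, places the effect in that subset, because other GABA-negative neurons remain candidates.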